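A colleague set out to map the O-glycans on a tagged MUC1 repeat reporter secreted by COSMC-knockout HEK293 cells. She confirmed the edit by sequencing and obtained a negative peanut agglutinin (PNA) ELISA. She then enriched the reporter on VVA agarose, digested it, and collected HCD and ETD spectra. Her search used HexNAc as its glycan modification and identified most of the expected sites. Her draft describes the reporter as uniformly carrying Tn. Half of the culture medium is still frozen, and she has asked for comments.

The claim of uniformity is not yet supported, because Tn was the only glycan the software could return. COSMC is the chaperone for the core 1 synthase, and deleting it leaves the synthase gene in place. Such cells can make small amounts of Gal-GalNAc that escape a PNA ELISA yet show up in mass spectra.

The essential correction is to repeat the search with two variable modifications on Ser and Thr: Hex1HexNAc1 at +365.1322 Da and HexNAc at +203.0794 Da. Mixed peptides must be permitted, with a modification limit high enough to occupy every site. Because the sample was not desialylated, signals at m/z 274.092 or 292.103 would also call for sialylated forms, adding 291.0954 Da for each NeuAc.

The enrichment needs attention too. VVA selects for Tn, so even a corrected search could miss core 1 lost at the bench. She should recover reporter from the frozen medium through its tag or with Jacalin, which captures both glycans.

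Candidate core 1 peptides should lie 162.0528 Da above the matching all-Tn species for each added galactose and yield the m/z 366.140 oxonium ion. Mass alone cannot distinguish core 1 beside a Tn from a single galactosylated core 3, so she needs the ETD fragments for localization. Where they are insufficient, the site should be marked ambiguous. She should then look for leftover hexose spacings in the peptide data and in an intact spectrum, if she can get one. Any proportions will be rough because ionization varies with glycoform.

Her conclusion may survive. Evidence for residual core 1 is limited and laboratories disagree, which is why this preparation needs its own check. If the project requires a reporter with no core 1, she should produce it in C1GALT1-knockout cells and confirm its glycans in the same way.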